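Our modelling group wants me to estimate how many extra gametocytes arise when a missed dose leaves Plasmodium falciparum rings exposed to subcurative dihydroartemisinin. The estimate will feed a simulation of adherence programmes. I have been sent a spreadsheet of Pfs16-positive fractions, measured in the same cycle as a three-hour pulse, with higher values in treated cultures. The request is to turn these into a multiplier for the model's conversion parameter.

Whatever multiplier I supply, the model will treat it as real gametocytes. Dividing the treated column by the control column could therefore invent a transmission cost, because Pfs16 positivity can increase under these conditions without more parasites developing sexually. The evidence is too scant to provide a correction factor.

I will ask the laboratory for independent reporter data or day-4 Giemsa counts from those cultures. Failing that, I need a repeat at a dose most parasites survive, with N-acetylglucosamine after washout, parasitaemia measured per arm before rupture on day 1, and only D-shaped or elongated gametocytes counted on day 4.

Each arm's percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia, and my multiplier is the treated value over the control value. I also want the gametocytaemias themselves, to spot denominator effects, and later smears to check for delay.

Meanwhile I will enter a provisional multiplier of one and label the Pfs16 ratio an unconfirmed scenario. Trophozoite exposure and next-cycle conversion will need their own estimates.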